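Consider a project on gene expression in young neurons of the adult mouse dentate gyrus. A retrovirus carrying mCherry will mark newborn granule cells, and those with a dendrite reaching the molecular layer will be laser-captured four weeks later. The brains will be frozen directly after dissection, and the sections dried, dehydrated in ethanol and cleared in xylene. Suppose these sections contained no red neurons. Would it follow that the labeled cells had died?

First examine a similarly injected brain perfused with paraformaldehyde before freezing. The capture slides cannot report cell survival, because soluble mCherry vanishes from fresh-frozen mouse brain sections that are air-dried and passed through ethanol and xylene. It probably leaks through damaged membranes. Red neurons in the perfused brain show that labeled cells survive, while a dark perfused brain calls for checking expression and imaging first.

Changing to soluble or farnesylated GFP will not help, as both also disappear. Carefully optimized handling, with fresh embedding and sections kept frozen until rapid dehydration, can retain soluble tdTomato or EGFP in somata, but this project depends on seeing dendrites.

The appropriate reporter is a direct transmembrane fusion, eNpHR3.0-YFP or ChR2-YFP, which continues to outline granule cell somata and dendrites. Express it sparsely and mount 10–12 µm sections on glass. Just before capture, air-dry for five minutes, dehydrate in 75%, 95% and 100% ethanol for 30 seconds apiece, and clear in xylene for one minute. Then collect the cells whose outlined dendrites enter the molecular layer.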